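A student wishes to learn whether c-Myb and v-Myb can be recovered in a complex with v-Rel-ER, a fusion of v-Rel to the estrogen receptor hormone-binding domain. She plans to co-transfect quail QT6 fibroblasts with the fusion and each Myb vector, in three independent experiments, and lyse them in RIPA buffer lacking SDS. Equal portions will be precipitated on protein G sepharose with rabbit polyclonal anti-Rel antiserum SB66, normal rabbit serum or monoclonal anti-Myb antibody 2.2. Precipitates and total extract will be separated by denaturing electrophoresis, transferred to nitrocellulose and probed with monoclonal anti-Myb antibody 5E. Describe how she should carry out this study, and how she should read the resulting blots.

The experiment asks whether an antibody against Rel brings down Myb, so the main alternative is that SB66 recognises Myb directly. Normal rabbit serum controls for general sticking but not for that specificity. However, Rel and Myb are unrelated proteins, and the antiserum would need appreciable affinity for Myb to retain it through detergent washes. This is unlikely, and a dish transfected with Myb alone checks it cheaply.

A second concern is immunoglobulin heavy chain at about 50 kDa. It lies well below c-Myb, at about 75 kDa, but near the commonly used v-Myb, at roughly 45 to 48 kDa. It will be most visible in the monoclonal precipitate, whereas the decisive lane contains rabbit antibody. A cross-adsorbed, light-chain-specific anti-mouse secondary largely removes the difficulty.

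She should harvest about two days after transfection, keeping hormone conditions consistent. To examine the active fusion, she should add estradiol before lysis. She should lyse on ice with protease inhibitors, clear the extract, reserve a known fraction as input and divide the rest equally among the three antibodies. After several cold washes, she should elute in SDS sample buffer, run the precipitates beside the input and probe with 5E. Reprobing for Rel will confirm that the fusion was expressed and captured.

The input shows each Myb protein's size and abundance, and the 2.2 lane shows that it can be precipitated. A matching band in the SB66 lane, absent or much weaker with normal serum and without the fusion, means that this Myb protein is recovered in a complex with v-Rel-ER. It may be much fainter than the 2.2 band, and it does not establish direct contact. An empty SB66 lane with successful Rel capture means that no complex was detectable under these extraction conditions.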